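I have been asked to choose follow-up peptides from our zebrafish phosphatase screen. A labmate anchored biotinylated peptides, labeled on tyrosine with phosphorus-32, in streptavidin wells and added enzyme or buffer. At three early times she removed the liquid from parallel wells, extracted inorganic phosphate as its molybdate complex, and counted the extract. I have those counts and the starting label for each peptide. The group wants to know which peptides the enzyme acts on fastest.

I should rank the peptides by their buffer-corrected release rates and pick the fastest. For each time point, I will calculate the fraction released as (enzyme counts − buffer counts) / starting counts, allowing for the volume sampled. Then I will fit a slope over the linear range.

The anchored peptides did make me pause. When a surface screen is scored by disappearance of antibody signal, a phosphatase that simply sticks can conceal the epitope and pass for an active one. That design calls for catalytic controls, stripping and a separate demonstration of product before anyone names substrates.

But my labmate counted inorganic phosphate recovered from the liquid. Label reaches that fraction by being cleaved from the peptide, and an enzyme that only stuck would leave it in the well. Product formation is already what we measured, so urea washes and staining for the enzyme would answer no open question.

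I will send the group the ranking and suggest ordinary kinetics on the leaders, noting that it covers only the peptides on our plate.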